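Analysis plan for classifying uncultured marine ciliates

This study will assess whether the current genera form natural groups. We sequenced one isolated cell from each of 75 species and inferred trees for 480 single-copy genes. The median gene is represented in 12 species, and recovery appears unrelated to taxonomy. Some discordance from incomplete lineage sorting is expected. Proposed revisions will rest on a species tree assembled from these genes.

We will first tabulate each gene's missing fraction and taxonomic spread. Clade-restricted recovery would favor support-weighted ASTRID, and scattered losses up to 60% would favor hybrid weighted ASTRAL. At our apparent 84%, the latter may be less accurate than unweighted ASTRAL-III.

We will therefore analyze the original trees with Asteroid as the primary method, accompanied by unweighted ASTER and ASTRAL-III. Should losses exceed 90%, where ASTRAL-III can deteriorate, its search will include Asteroid's splits. Because these thresholds are provisional, we will compare the trees and defer revising any genus they dispute.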